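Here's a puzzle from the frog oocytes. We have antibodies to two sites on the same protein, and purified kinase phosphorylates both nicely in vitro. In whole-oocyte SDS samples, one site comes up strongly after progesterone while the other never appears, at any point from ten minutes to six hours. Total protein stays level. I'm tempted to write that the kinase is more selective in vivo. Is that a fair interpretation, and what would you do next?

Not yet, because a blank blot can't distinguish an unphosphorylated site from an undetected one. My first bet is that the second antibody isn't sensitive enough for endogenous protein. Real selectivity comes next, although a phosphatase or binding partner could produce the same pattern. A neighbouring modification could also mask the epitope in oocytes. Your long time course makes missed timing unlikely. Direct SDS lysis limits phosphatase losses, but hot SDS can occasionally erase a site's signal while sparing the total.

First, dilute the in vitro phosphorylated protein into unstimulated oocyte SDS sample before any heating, from the endogenous amount down to a few percent of it, and probe with both phospho antibodies and total. Alongside, run one batch of stimulated oocytes split between your usual prep and cold Triton lysis with phosphatase inhibitors, loaded unheated. A phosphatase-sensitive band only in the cold extract means your prep was hiding the site. If both are blank and the second signal fades near endogenous levels, immunoprecipitate from 30 to 50 oocytes with phosphatase inhibitors, spinning out the yolk first, and blot again.

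If the antibody is sensitive enough, express tagged protein and map its sites by mass spec with and without progesterone, looking for doubly modified peptides. Phos-tag gels comparing wild type with single and double alanine mutants are a cheaper alternative. A signal appearing after okadaic acid (about 1 µM) would show the site is accessible, though the drug itself drives M phase entry.

For now, you could write: "Both sites were phosphorylated in vitro, whereas only site A was detectably phosphorylated in progesterone-treated oocytes."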